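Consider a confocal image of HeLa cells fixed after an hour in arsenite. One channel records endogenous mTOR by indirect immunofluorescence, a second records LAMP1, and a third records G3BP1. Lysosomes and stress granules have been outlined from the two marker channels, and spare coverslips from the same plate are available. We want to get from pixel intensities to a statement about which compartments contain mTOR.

A compartment's specific signal is roughly its mTOR content multiplied by the antibody's detection efficiency there. If that efficiency approaches zero, an occupied compartment looks empty, and knockdown cannot expose the omission. Each compartment therefore needs an antibody that works there: Cell Signaling 7C10 for lysosomes and Santa Cruz sc-1549-R for granules. Both are rabbit, which means staining parallel coverslips. The efficiencies are unknown, so calculate mask intensity divided by nearby cytoplasmic intensity within each stain only. Support for this selectivity is qualitative, so confirm that mTOR knockdown removes each signal.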